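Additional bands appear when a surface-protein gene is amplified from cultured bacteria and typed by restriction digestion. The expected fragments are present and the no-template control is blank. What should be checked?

Check for incomplete digestion first. Run uncut PCR product beside the digest, along with a digested reference strain, and compare the fragment sizes with the amplicon length.

- Partial digestion gives extra bands matching the full amplicon or sums of adjacent fragments. Clean up the product and redigest about 200 to 500 ng with 10 units of fresh enzyme in 20 to 30 µL for one to two hours.
- Extra PCR products show up in the uncut lane. Raise the annealing temperature or gel-purify the correct band, bearing in mind that repeats in surface-protein genes can produce real length variants.
- Mixed templates give bands that survive redigestion, with sizes totaling more than one amplicon. Retype several single colonies. Patterns that separate indicate mixed strains or variants, while a persistent mixture suggests multiple gene copies or rapid antigenic variation. Borrelia hermsii, for example, switches its expressed vmp gene spontaneously, so a clone can become mixed even without antibody selection. If you suspect switching, type the starting stock alongside and try an earlier harvest.
- Heteroduplexes between alleles can migrate slowly and resist cutting. Use fewer cycles, or dilute the product tenfold into fresh PCR mix and run three more cycles.
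- Star activity produces unexpected smaller fragments that increase with longer digestion. Shorten the incubation, use the recommended buffer and keep enzyme below 10% of the volume.

If the pattern persists, sequence the amplicon from a purified colony before assigning a new type. The blank control argues against contaminated reagents, but it cannot exclude a mixed culture or DNA extract.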